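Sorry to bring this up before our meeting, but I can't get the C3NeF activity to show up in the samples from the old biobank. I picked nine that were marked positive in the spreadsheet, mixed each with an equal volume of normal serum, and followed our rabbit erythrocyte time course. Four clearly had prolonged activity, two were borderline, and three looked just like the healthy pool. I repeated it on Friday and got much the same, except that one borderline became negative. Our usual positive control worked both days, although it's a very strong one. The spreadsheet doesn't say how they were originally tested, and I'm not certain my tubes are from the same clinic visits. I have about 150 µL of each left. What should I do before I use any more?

Go back to the records before thawing anything else. Your runs agree well, and a borderline turning negative is ordinary variation. Most likely, the negatives come from different visits or were called positive by a different assay, since NeF activity changes over time and methods often disagree.

1. Ask the biobank for collection dates, original reports, sample type and thaw history. EDTA plasma could interfere, as could eculizumab treatment at the time of collection.
2. Reanalyze your curves against the healthy pool from the same day. Low peak lysis may mean that a sample consumed complement or contains an inhibitor, either of which can hide stabilization.
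3. Dilute your positive control twofold in normal serum, down to about 1:32, and run it beside several individual healthy sera. This shows whether you can detect weak activity, and gives you a low control.
4. If sensitivity is poor, adjust the decay times using that low control.
5. Only then purify IgG from about 50 µL of each unresolved sample and one clear positive, and retest. This removes most serum interference, though not eculizumab. Freeze the rest in single-use aliquots.
6. Include properdin-depleted or blocked serum in that retest, especially if the original assay was an ELISA or lacked properdin. Some NeFs stabilize only without properdin and look negative in whole serum. Give this condition its own healthy controls and later readings, around 50 and 60 minutes.

Leave the other clear positives alone. Record any that stay negative as "not detected in this aliquot," and send them to a reference laboratory if their status matters to the study.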